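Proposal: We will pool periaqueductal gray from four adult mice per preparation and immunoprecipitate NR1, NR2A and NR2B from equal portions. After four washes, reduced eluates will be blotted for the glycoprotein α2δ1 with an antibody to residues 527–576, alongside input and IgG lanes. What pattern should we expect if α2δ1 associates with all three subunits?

Review: One recognition site is being asked to report on molecules that keep different company. Wherever such a site is covered, abundant material reads as absent. Amyloid fibrils grown with an amphipol polymer, for instance, barely light up their reporter dye, possibly because the polymer coats its binding grooves.

Your antibody, like that dye, could overlook what is there. Expect bands in the input and with NR2A, but little with NR1 or NR2B, so that a shared association looks NR2A-specific. The evidence for this pattern is limited, and differing glycosylation is only a possible cause.

Please split each eluate between blots for the α2 N terminus and for δ1, keeping both controls on each. Score association when both signals reproducibly exceed IgG, even where the internal antibody finds nothing.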